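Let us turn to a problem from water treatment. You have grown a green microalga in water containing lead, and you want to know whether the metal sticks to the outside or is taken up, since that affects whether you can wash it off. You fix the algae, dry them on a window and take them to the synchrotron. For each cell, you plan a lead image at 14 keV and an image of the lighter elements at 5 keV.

Which do you collect first? It is tempting to draw the cell and then look for the metal. But a dried cell can still get smaller under the 5 keV beam, possibly because the dose is about ten times greater for the same fluence. The wall moves inward, carrying its lead, and your overlay suggests uptake that never happened. A mark on the window only tells you where the window went.

So collect the lead image first, and leave the outline until the end. Set your focus on algae you can sacrifice, and keep the final dwell short, because the cell may contract even as you outline it.

Lead brings one more difficulty. Its M line at 2.35 keV overlaps sulfur at 2.31 keV. Where the images align, subtract the lead Lα map, scaled using a sulfur-free standard. Where they do not, outline with phosphorus.

Will your algae really shrink? Some labs see this and others do not. Take a micrograph before and after, measure the diameters, and look for distortion along the slow scan direction.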